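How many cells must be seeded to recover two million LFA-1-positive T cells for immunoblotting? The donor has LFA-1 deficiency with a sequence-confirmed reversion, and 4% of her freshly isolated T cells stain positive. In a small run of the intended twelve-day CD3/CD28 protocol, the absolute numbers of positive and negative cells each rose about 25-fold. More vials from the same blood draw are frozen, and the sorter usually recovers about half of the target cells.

The harvest comes from two populations growing side by side. If N viable T cells are seeded and a fraction f are revertant, there are Nf revertants and N(1 − f) deficient cells at the start. Multiplying by their net fold expansions, R and D, gives NfR and N(1 − f)D at the end. The final positive fraction is thus fR / (fR + (1 − f)D).

Expansion becomes useless when the revertants are memory cells that no longer divide on stimulation, as can occur in LFA-1 deficiency. R is then 1 or less while D is large, and the positives all but vanish. This donor's positive cells, however, increased 25-fold in absolute number under the very protocol to be used. They plainly divide, and ordinary scaling applies.

With R equal to D, the expansion terms cancel and the expected final fraction is f, or 4%. If s is the sorting recovery, the yield is Y = NfRs. Rearranging gives N = Y / (fRs), so the required input is 2,000,000 / (0.04 × 25 × 0.5), or four million T cells.

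1. Thaw enough material to seed about five million viable T cells, which leaves a margin for handling losses.
2. Stimulate with CD3/CD28, keeping the cell density, medium and feeding schedule used in the small run.
3. Harvest on day twelve and count. The calculation predicts about 125 million T cells, including about five million positives.
4. Stain for LFA-1 with a viability dye and the usual staining controls, then sort both populations. At half recovery, expect about 2.5 million positive cells.
5. Check the purity of each fraction and lyse equal cell numbers for the blot, using the negative fraction as the matched control.

Expanding and then sorting is a sound way to get the material from this donor.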